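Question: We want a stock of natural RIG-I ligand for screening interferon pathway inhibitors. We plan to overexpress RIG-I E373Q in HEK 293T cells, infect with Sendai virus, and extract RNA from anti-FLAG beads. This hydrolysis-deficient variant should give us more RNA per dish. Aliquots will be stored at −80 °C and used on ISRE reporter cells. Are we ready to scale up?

Best answer: You are choosing a collector because it rejects less, and assuming that the haul will still include what you want. Where places are limited, however, each wrong item retained can cost you a right one.

Proteomics has a computational version of this. Keep doubtful sequences in a search database and they win spectra away from the true peptides, so a larger database gives fewer correct identifications.

Your limited places are RIG-I molecules. Hydrolysis normally releases them from host duplexes, and without it they probably stay on ribosomal RNA, leaving few for viral RNA. You would fill the freezer with a stock that gives your inhibitors no signal to inhibit.

Expect roughly three times the RNA from E373Q, but essentially no reporter activation. The loss goes well beyond dilution, so don't count on tripling the dose. Make the stock with wild-type RIG-I. Before scaling up, test a small batch at 250 ng per well of a 24-well plate, with serial dilutions, against an irrelevant-protein pulldown from infected cells. Choose the number of dishes from the activity recovered.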